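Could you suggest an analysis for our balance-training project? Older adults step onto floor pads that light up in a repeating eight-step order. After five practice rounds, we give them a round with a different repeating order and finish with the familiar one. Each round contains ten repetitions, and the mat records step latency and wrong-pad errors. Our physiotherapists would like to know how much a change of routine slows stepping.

Isolate the first two repetitions of the changed order, skipping unpredictable opening steps. Each person's median correct latency there, minus their late-practice median, is the initial cost.

People start adjusting within two or three repetitions and need similar time to switch back, so comparing whole rounds probably dilutes the slowing and inflates the baseline. Report early-minus-late latency separately for the changed round (adaptation) and the final round (recovery).

This timing comes from limited gaze evidence in young adults, so plot every repetition. If the changed round is flat, use all of it.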